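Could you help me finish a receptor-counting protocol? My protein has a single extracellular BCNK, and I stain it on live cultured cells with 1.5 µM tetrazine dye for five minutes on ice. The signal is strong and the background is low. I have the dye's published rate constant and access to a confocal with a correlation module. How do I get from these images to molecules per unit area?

Your most important addition is a second count that does not depend on the reaction. Putting the published constant into 1 − exp(−k[dye]t) will probably promise 50-100% labeling, whereas about 20% is realistic for an accessible site. Your density would come out 2.5 to 5 times too small.

At the cell surface, fast labeling ends within about two minutes, and what follows is so slow that it can pass for a finished reaction. Doubling the dye will not double the yield, 37 °C hardly helps, and cells may look unhealthy above about 1.6 µM. Not every laboratory sees such low yields, so use this plan to find out whether you do.

1. Add a cytoplasmic eGFP to the construct. Keep your staining recipe, and chill the cells beforehand.
2. Prepare a dye standard by incubating the conjugate with a 500-fold excess of BCNK for 30 minutes. Unreacted conjugate is quenched and would mislead you.
3. Run fluorescence correlation spectroscopy on that standard and on soluble eGFP, using your imaging settings. For each, brightness B is count rate divided by particle number.
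4. Collect equatorial photon-counting images of 15-40 cells within the detector's linear range. Apply an identical membrane mask to every channel.
5. Find each molecule number N by dividing mean counts by the product of pixel dwell time and B. Correct for nonfluorescent eGFP by dividing its number by 0.8.
6. Report N(dye)/N(eGFP) as the labeled fraction and N(eGFP)/(πw₀z₀) as the density, with w₀ and z₀ the lateral and axial radii of the focus.
7. Validate the result. Omitting BCNK should nearly abolish staining, and dim and bright cells should give the same fraction. On receptor without the substitution, a saturating 1:1 fluorescent ligand should show full occupancy once you allow for unlabeled ligand.

Repeat the calibration whenever you change the site, ligand state, dye or cell line.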